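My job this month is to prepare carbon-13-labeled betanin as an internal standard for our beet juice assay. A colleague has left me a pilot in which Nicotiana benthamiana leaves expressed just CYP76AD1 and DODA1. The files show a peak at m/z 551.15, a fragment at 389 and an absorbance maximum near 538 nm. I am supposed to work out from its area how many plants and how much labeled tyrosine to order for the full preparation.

The order depends on that peak being betanin, and nothing in these files establishes it. Gomphrenin I has the same mass and fragment and nearly the same spectrum. It is also what I should expect here. Nobody supplied a glucosyltransferase, and the host probably glucosylates betanidin at position 6, while betanin needs position 5.

That would defeat the purpose. A labeled standard corrects for ion suppression by eluting with its analyte, and labeled gomphrenin I would elute elsewhere. The evidence for this host product is slim, so I will check with unlabeled material before spending anything.

First, I need both reference compounds. I can isolate gomphrenin I from Gomphrena globosa flowers, and we already have betanin, plus beet juice to locate isobetanin.

Next, I will repeat the pilot beside uninfiltrated leaves and leaves that also get a cyclo-DOPA 5-O-glucosyltransferase. Proportions vary, so I will harvest several leaves on several days. Each milligram of frozen powder gets 10 microliters of 50% methanol with 1 mM ascorbic acid and 0.5% formic acid, on ice.

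Then I will run a 20-minute C18 gradient of 2–22% acetonitrile in 0.1% aqueous formic acid, checking that the references separate. I will follow m/z 551.1 and 389.1, treating coeluting 389 as a probable fragment. Watching 470 nm and m/z 340.1 will show whether vulgaxanthin I would take up some of the label.

Finally, I will compare retention times and spike in each reference separately, looking for the one that raises the peak without splitting it.

I expect to use three genes for the real preparation. That combination should give betanin at very roughly 700 mg per kilogram of fresh leaf. Two genes give considerably less pigment, with no dependable conversion factor, so the old peak area cannot size the order. I will use my own three-gene yield and a small test of label incorporation.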